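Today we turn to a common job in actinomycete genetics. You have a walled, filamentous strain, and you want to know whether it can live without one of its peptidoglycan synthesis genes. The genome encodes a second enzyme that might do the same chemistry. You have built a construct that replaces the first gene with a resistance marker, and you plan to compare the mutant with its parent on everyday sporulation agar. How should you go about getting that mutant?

Recover it on high-sucrose medium, and save your everyday agar for the comparison. Most people avoid sucrose because it induces wall-deficient cells. But a medium that supports an established mutant may not let that mutant arise, so empty plates can make a dispensable gene look essential. In Kitasatospora viridifaciens, MglA can replace MurG, yet murG deletions should be selected on L-phase medium, or LPMA, which contains 20% sucrose. Afterwards they grow and sporulate normally on maltose-yeast extract agar.

So introduce your construct, plate on LPMA at 30°C, overlay with antibiotic after about 20 hours, and wait one to two weeks. Keep every restreak on LPMA, because the gene only disappears at the second crossover. Find marker-resistant, backbone-sensitive colonies, and use sensitive PCR to exclude surviving copies on their multiple chromosomes. Then transfer promptly to routine agar, before osmotic stress selects variants that proliferate without walls.

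The evidence covers one gene in one species, and the mechanism is unknown, so select on both media yourself. And remember that walled growth still requires a working substitute enzyme.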